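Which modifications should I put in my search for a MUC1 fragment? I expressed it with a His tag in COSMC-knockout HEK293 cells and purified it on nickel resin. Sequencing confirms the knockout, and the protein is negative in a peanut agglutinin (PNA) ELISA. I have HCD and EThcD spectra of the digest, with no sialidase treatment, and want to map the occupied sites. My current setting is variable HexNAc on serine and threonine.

Search for Hex1HexNAc1 (core 1, +365.1322 Da) as well as HexNAc (Tn, +203.0794 Da). You removed a chaperone, but the synthase gene, C1GALT1, is intact. Minor core 1 can remain and show up by MS despite a negative PNA ELISA. Your current setting would miss those peptides and make the protein look too uniform.

Allow both glycans on one peptide, with enough modifications to fill every serine and threonine. If you see m/z 274.092 or 292.103, add sialylated forms (+291.0954 Da per NeuAc). Keep the nickel purification, since VVA enrichment can hide core 1.

For each core 1 hit, look for a precursor 162.0528 Da above the all-Tn form and an oxonium ion at m/z 366.140. Localize with EThcD, because core 1 plus Tn weighs the same as galactosylated core 3. Call unresolved sites ambiguous and treat intensity ratios as approximate.

Labs report mixed results, so let these checks decide for your sample. If you need core 1 absent, knock out C1GALT1 and verify the product.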